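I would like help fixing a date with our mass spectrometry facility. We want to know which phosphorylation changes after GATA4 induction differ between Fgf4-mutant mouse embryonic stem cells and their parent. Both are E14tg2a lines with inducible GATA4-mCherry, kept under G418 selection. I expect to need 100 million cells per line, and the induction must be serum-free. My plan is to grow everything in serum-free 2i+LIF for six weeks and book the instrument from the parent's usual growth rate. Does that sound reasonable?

Keep the induction serum-free, but change the expansion. Practical experience with these mutants is that they grow much more slowly when left long term in serum-free 2i+LIF. The reason is unknown, and a booking based on parental growth could arrive well before you have enough cells.

1. From thawing, grow the mutants on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum. This does the job, although it has not been shown to be better than other recipes. Freeze backups early.

2. Expand the parental controls in that medium for the same period. Serum effects may outlast withdrawal, and unequal exposure could masquerade as a phosphorylation difference between the lines.

3. Divide cells harvested by cells seeded to get each line's F. With k passages remaining, you need at least 100 million/F^k cells, assuming steady F and that you replate everything. Update this at every split.

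4. Remove serum from both lines together, at least one day before induction.

Book the facility from the slower line's measured expansion, allowing for that withdrawal day.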